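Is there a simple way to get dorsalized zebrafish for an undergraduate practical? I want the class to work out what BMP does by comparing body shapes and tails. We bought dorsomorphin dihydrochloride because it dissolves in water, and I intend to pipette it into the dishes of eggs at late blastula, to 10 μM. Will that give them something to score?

Most people would dose the eggs as they are, but intact chorions reportedly weaken this particular treatment considerably, so your class might see little. Dechorionate both drug and control groups beforehand. Use 0.5 mg/mL pronase at roughly three hours, just until the first chorions sag, then wash three times in E3. Keep the embryos submerged over thin agarose and dose as planned. Expect moderate dorsalization, with elongated embryos and later tail defects. This tip has only one lab's observation behind it, so rehearse with chorions on and off.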